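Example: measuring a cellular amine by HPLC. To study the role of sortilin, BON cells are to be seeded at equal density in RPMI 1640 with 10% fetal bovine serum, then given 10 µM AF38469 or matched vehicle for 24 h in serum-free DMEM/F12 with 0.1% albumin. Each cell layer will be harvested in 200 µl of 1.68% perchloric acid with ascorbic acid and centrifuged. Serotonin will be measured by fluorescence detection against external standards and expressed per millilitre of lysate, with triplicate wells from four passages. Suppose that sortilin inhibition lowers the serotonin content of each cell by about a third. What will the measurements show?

I'll begin with the media, since fetal bovine serum contains serotonin that the cells could take up. Both groups get the same exposure, however, and then spend a day without serum, while BON cells make plenty of their own. DMEM/F12 supplies the tryptophan they need. Albumin could bind some AF38469, but the supposed fall per cell already takes its effective concentration into account, and the solvent is matched. Leftover medium could add secreted serotonin, although a few microlitres should contribute little beside the cellular store, especially after a quick rinse.

Next I wonder whether the extraction does anything unwanted. Perchloric acid at 1.68% is roughly 0.17 M, enough to precipitate protein, stop enzymes and release serotonin from granules. Cold and dilute, it is a poor oxidant, and ascorbate protects the amine. Protonated serotonin should stay in the supernatant with little loss to the pellet or plastic. Ascorbate elutes early and should not disturb its native fluorescence, while any residual inhibitor would have to both coelute and interfere at the same wavelengths, which is unlikely. A proportional recovery loss would shift the absolute values against external standards but preserve the ratio between groups.

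That leaves the denominator. Serotonin per millilitre of a fixed 200 µl extract is really serotonin per well, so cell number matters. To hide a one-third fall, treated wells would need 50% more cells than controls. With equal seeding and only 24 hours without serum, I find that implausible. Slightly reduced growth or attachment could exaggerate the fall, which protein measured in the pellet would reveal.

I expect a smaller serotonin peak in the AF38469 samples, giving about two-thirds of the vehicle concentration per millilitre of lysate. Absolute levels may vary between passages, but the reduction of roughly a third should appear within each.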